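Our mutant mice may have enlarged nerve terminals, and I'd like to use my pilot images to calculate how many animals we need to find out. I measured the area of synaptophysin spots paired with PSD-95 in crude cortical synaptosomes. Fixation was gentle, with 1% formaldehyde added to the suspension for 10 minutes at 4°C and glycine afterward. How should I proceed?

Your terminals met formaldehyde while still suspended. Even that mild, quenched exposure clumps them, inflating areas and creating false partners, so repeat the pilot before calculating animal numbers.

Substitute EGS, ethylene glycol bis(succinimidyl succinate), at 2–2.5 mM in PBS, and add glycine after 10 minutes. Being negatively charged, the particles will attach to positive, polylysine-treated coverslips without being spun down or crosslinked on. Avoid needless pellets and pauses, which aggregate unfixed material as well. Before accepting the new measurements, costain VGLUT1 and VGAT. These mostly mark different terminals, so overlap points to aggregates.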